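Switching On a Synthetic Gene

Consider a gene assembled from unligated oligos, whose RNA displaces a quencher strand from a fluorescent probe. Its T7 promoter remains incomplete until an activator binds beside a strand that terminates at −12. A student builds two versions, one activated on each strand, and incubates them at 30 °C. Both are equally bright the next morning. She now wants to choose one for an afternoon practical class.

She should choose the version whose activator completes the template strand. Its non-template strand runs unbroken through the docking arm, promoter and transcribed region, and it works almost as fast as an intact gene. The other version has a non-template nick at −12 and can be expected to take about twice as long, which is useful only when a delay is wanted. Overnight brightness conceals this difference because both genes eventually saturate the probe. The ranking is better supported than the exact ratio, so she should record both half-response times under matched conditions.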